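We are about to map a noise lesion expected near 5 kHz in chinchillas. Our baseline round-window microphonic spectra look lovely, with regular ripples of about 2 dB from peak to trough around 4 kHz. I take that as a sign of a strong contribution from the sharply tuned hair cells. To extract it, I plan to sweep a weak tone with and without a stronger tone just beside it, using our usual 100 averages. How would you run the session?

Those 2-dB ripples require only a small component. One that is 18 dB down has a relative amplitude of about 0.126, and interference gives 20 log10(1.126/0.874), or roughly 2 dB, from peak to trough. That is about the size you should expect to extract. A suppressor beside the weak probe acts at the probe's peak, where phase changes so fast that the currents mostly cancel.

First, separate the tones. Sweep the suppressor across the places of interest, say 3 to 9 kHz, and keep the probe at that frequency divided by 2.1. Cells at the suppressor's place then follow the probe nearly in phase, and their contribution should be only about 8 dB down.

Second, give each tone its own speaker, starting at 30 dB SPL for the probe and 55 for the suppressor. Resist turning the suppressor up, as that may hide lost gain and blur the lesion.

Third, subtract the complex probe-frequency amplitude with both tones from that with the probe alone. This is your residual.

Fourth, scale the averages by 2 × 10^(D/10) for a residual D dB down. With independent noise, matching your usual quality takes about 1,300 per condition, against 12,500 for adjacent tones. Reserve a suppressor 40 Hz below the probe for questions about the probe's own peak. These estimates have limited support, and close-tone residuals ripple strongly, so try several neighboring frequencies beforehand.

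Fifth, record duplicates. Half their difference estimates noise. Accept baselines that clear it by 6 dB and agree within about 5 dB. Wherever the probe falls below about 2 kHz, treat steep phase slopes as possible neural contamination.

Finally, repeat after exposure and graph the loss against suppressor frequency. Using probe frequency would misplace the lesion by an octave. The dip should line up with a second ratio and with compound action potential threshold shifts. Expect roughly 15 dB of loss for a 35-dB notch.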